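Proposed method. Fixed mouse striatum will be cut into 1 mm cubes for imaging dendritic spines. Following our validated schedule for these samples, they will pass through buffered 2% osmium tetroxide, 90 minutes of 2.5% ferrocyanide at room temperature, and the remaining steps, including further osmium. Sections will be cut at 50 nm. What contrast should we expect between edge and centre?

Comments. A second solution enters tissue that is already stained, and where its journey is long, the outside can lose stain before the inside is treated. In thick brain blocks, prolonged ferrocyanide can remove surface osmium or even disintegrate tissue, while a brief bath can leave gradients that hide central spines.

That conflict requires a block too thick for a short bath to serve. These cubes measure 1 mm, the size for which 90 minutes is established, so expect usable membrane contrast at both edge and centre.

1. Cut and osmicate the cubes as drafted.
2. Give the usual 90 minutes in buffered 2.5% ferrocyanide.
3. Complete the validated schedule, including the further osmium, then section and image.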